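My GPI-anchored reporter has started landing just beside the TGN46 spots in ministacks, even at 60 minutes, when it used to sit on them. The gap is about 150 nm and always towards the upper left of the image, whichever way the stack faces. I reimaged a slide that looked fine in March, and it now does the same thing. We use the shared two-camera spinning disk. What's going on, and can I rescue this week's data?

Your two cameras have almost certainly slipped out of register. A biological offset would follow each stack's orientation, and wouldn't appear on the March slide.

This week's data should be recoverable. Before anyone adjusts the microscope, image 100 nm multicolour beads with the same objective, dichroic and camera settings. Fit an affine transform, which handles rotation and scaling too, and apply it to copies of your images. Check that it restores the March slide's overlap. If the alignment has changed since acquisition, estimate each session's shift by averaging reporter-to-TGN46 vectors across many randomly oriented ministacks, so real offsets cancel.

Then ask the facility to check the dichroic seating and realign the cameras. Meanwhile, acquire both channels sequentially on one camera, and take a bead image every session.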